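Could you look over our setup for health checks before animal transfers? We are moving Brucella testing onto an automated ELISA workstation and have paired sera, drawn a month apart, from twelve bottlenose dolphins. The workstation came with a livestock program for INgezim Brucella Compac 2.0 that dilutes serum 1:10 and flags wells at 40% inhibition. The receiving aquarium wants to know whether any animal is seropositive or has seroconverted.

Change the dilution before you run it. Whether a robot or a person pipettes, concentrated dolphin serum can hinder the kit's antibody without any Brucella exposure. At 1:10, expect roughly 5–10% of unexposed animals to be flagged, which could halt a transfer.

Program 5 µL serum and 95 µL diluent per well, giving a final 1:20, and leave the threshold at 40%. Going to 1:40 risks missing infected dolphins.

The evidence for 1:20 is thin, so verify it on your workstation. Obtain culture-confirmed positive sera and dozens of negatives from managed dolphins with no wild contact, no compatible illness and earlier negative serology. Load duplicates at 1:5, 1:10, 1:20 and 1:40, and plot inhibition, calculated as 100 × (1 − sample optical density / negative control optical density). Of the dilutions that flag no negatives, keep the one catching the most positives. Recheck it on independent sera if possible, and give confidence intervals.

Then run each animal's pair together. Tell the aquarium that a positive indicates exposure and that early responses may escape detection.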